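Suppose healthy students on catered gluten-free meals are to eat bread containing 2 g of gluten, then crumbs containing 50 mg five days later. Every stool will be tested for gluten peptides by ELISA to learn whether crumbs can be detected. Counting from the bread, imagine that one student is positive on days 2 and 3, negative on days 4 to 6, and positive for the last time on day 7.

**What would a quick tally get wrong?** It would credit day 7 to the crumbs, possibly inflating their detection rate.

**Don't three negative days clear the bread?** No. After 2 g of gluten in capsules, healthy adults occasionally turn positive again at about a week, at levels like those from a fresh 50 mg. Allow for this with bread too.

**How should this student be scored?** Borrow the provisional capsule window of half a day to eight days. Day 7 lies inside it, so enter "indeterminate, possible carryover" for the crumbs.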